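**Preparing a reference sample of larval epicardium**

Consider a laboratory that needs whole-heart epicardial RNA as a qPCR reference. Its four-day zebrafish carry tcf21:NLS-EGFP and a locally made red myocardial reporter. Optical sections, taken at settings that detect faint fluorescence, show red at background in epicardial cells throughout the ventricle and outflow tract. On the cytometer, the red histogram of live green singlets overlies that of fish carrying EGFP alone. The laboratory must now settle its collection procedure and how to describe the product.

A hasty report might call a green-only sample from these fish deficient in ventricular cells, and that would be wrong. The concern belongs to hearts in which epicardial cells themselves show the myocardial color. With myl7:mCherry-CAAX at 96 hours, some ventricular epicardial cells are weakly red, so rejecting them probably leaves too large a share of outflow tract. Such cells should be located by imaging and retained whenever the ventricle matters. That finding rests on one reporter pair at one age, and other lines must be judged directly.

In this line, both the microscope and the cytometer show epicardium without red signal. The conventional strict gate is therefore appropriate, and the procedure is as follows.

1. Isolate and dissociate whole hearts at the age that was imaged. Prepare nonfluorescent and single-color hearts alongside them.
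2. Use those controls to set compensation and the boundary for each color.
3. Exclude debris by scatter, dead cells with a viability dye, and aggregates by pulse shape.
4. View the red signal across all remaining green events to confirm that the day's preparation behaves as before.
5. Collect green, red-negative cells as epicardium, and red, green-negative cells as cardiomyocytes. Discard occasional events bright in both channels, which here are most likely doublets or cells with attached myocardial debris.
6. Compare the two fractions by qPCR. The epicardial fraction should be rich in postnb, wt1a and aldh1a2 and poor in sarcomeric transcripts. If muscle transcripts are abundant, improve the dissociation and tighten the singlet gate.
7. Describe the product as tcf21-positive epicardium from whole hearts, stating the lines, age and gates.

The sample will contain both ventricular and outflow tract cells, as a whole-heart reference should. It needs no wider gate and no correction for cells lost to the red threshold. Repeat the imaging if the reporter or the stage changes.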